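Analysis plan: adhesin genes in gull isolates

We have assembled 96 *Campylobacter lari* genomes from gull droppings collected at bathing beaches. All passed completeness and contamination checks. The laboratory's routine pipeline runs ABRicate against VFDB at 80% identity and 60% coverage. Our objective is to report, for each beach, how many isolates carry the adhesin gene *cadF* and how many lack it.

No isolate will be scored negative until the search has recovered *cadF* from a known *C. lari* carrier. A database may represent a gene with another species' version, too divergent to pass the cutoff. These settings can miss *ail* in every *Yersinia enterocolitica* carrier while detecting other virulence genes and *Y. pseudotuberculosis ail*. Divergence is the likely but untested cause, and we must establish whether *cadF* is similarly affected.

1. We will record which species supplied the installed reference.
2. We will screen an independently confirmed *C. lari* carrier with identical settings. If it gives no hit, all negatives will be treated as undetermined. Neither a *C. jejuni* control nor hits for other genes can replace this step.
3. We will annotate every assembly with Bakta and align candidates to *C. lari cadF* to exclude related outer membrane proteins, choosing cutoffs that separate known carriers from non-carriers.

The report will give confirmed counts by beach, together with the methods, database version, thresholds and control results.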